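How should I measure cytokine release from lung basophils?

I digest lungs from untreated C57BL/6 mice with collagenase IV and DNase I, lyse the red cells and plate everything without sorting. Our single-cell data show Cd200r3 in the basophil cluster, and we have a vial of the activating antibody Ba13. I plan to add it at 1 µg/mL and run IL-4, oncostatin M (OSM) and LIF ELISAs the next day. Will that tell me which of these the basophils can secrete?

Best answer: Make the anti-FcεRIα antibody MAR-1 your stimulus. In lung digests, Ba13 at that dose can leave all three cytokines at baseline even though the basophils carry the transcript and are able to respond. The reason is unknown.

Seed one million cells per well of a 96-well plate in 200 µL of DMEM with serum. Set up MAR-1 at 1 µg/mL, matched isotype and unstimulated wells. Naive lung needs no enrichment, IL-3 priming or IgE loading.

Move your harvest to 3 hours, too. Spontaneous release is lower then, and all three cytokines should be raised. By 24 hours, IL-4 and OSM remain elevated, but you would miss LIF.

IL-4 above isotype confirms activation. Before crediting basophils alone, check for c-Kit-positive mast cells by flow cytometry and deplete or purify the basophils, since neutrophils express OSM transcripts and MAR-1 binds some Fcγ receptors.

The evidence is limited and labs report mixed results, so run your Ba13 beside MAR-1 once to see whether this holds for you.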